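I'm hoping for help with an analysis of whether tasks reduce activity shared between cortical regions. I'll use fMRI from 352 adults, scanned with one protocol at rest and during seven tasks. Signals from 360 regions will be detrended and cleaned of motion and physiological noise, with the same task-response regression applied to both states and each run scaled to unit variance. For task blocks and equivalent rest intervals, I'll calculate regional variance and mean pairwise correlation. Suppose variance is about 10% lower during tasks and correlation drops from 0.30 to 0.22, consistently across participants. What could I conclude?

Let's write correlation as shared variance divided by total variance. It can fall because shared activity shrinks or because independent activity grows. Treating regions as roughly alike, we have 0.30 shared and 0.70 unshared at rest. During tasks we have 0.22 × 0.90, or about 0.20 shared, and again 0.70 unshared. That points to a loss of shared activity.

Now we should question the units, because each run is scaled separately. The 10% drop describes blocks relative to their own run, so could scaling hide added independent noise? To take correlation from 0.30 to 0.22 that way, raw variance would have to rise by about 36% during blocks, and by still more in the gaps between them. That is unlikely with the same people and protocol, and the unscaled residuals would show it directly.

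Next, could the regression cause the drop? It removes some spontaneous signal, but we apply it equally to rest, so that loss should largely cancel. Leftover breathing and motion effects could differ between states, but they would have to supply about a third of resting covariance after cleaning and then vanish during tasks. A partial contribution is more plausible than a full explanation.

So we can conclude that ongoing BOLD fluctuations shared between cortical regions are weaker during tasks, once the mean evoked response is removed. The reduction is roughly a third in normalized units, with little change in the unshared part. This is a cortex-wide average, so particular connections may still strengthen, and it doesn't separate task engagement from the accompanying alertness.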